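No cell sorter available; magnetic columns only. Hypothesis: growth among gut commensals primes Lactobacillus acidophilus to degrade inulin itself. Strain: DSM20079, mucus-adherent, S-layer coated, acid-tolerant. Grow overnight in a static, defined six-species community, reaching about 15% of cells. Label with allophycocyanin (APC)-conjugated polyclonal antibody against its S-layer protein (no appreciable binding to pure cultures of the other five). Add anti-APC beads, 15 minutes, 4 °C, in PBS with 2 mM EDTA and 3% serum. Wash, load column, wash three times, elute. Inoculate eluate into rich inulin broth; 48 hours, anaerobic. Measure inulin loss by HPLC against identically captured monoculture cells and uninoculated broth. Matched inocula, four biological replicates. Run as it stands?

For extra inulin loss to mean priming, you need to recover L. acidophilus, treat both arms alike, and have it be the only thing degrading inulin in that broth. The S-layer is a good handle for recovery. Cold, EDTA, serum and beads are shared with the monoculture arm, and uninoculated broth covers spontaneous breakdown.

So what says the eluate is only L. acidophilus? The antibody doesn't bind the other five in pure culture, but a column retains whatever is attached to a labelled cell. You have an adherent, S-layer-coated strain sitting overnight with its neighbours in static culture, which invites mixed clumps. EDTA may loosen cation bridges, but it won't reliably break hydrophobic or protein-mediated contacts, and washing mostly removes free cells. A perfectly specific antibody could still bring passengers along.

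Would a few matter? Even 0.1% contamination needs only ten doublings to match your starting inoculum, and you're giving it 48 hours in rich anaerobic broth. Any passenger that uses inulin well would have the advantage. Worse, only the community arm can carry passengers, so they would produce exactly the result you're hoping for. A second column wouldn't remove attached cells, and picking colonies could erase the primed state.

It's better, then, to keep the cells from mixing at all. A 0.2 µm membrane would let metabolites and signals through while holding the other species back. You'd give up contact-dependent priming, so a negative result would speak only to diffusible cues, but a positive one could be attributed to your strain.

I wouldn't run it as it stands. Grow L. acidophilus across a membrane from the community, with monoculture on the far side as the control, then wash the cells and inoculate matched numbers without the columns. Add early HPLC samples, since priming may fade as the cells divide, and check the final cultures by species-specific qPCR for the other five, since one leak would bring the problem back.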